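A protein engineer would naturally assume that trypsinogen's leading segment just keeps the enzyme off until it is cut away. Yet replacing it with another protease's cleavage site lowers both yield and activity after cutting, possibly because the segment also helps folding or presents the site. A good site takes the blame.

Immunologists meet a similar difficulty when identifying antibodies against a gap in an HIV protein's sugar coat. They fill the gap by mutation and see which antibodies stop working. One such mutation also blocks antibodies to a neighbouring site, inflating the count. In both cases, one edit has two consequences and only one enters the explanation.

**Exercise**

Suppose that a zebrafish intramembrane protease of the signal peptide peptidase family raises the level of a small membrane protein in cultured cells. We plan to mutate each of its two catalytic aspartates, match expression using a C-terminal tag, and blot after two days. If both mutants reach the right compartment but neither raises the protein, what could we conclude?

**Solution**

Here too, an edit aimed at one job may disable another that uses the same parts. The aspartates correspond to the leading segment, and binding to the overlooked antibody site. If binding protects the small protein, its loss would be counted as a need for proteolysis. So far, we could conclude only that the aspartates are required.

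In the related protease SPPL2c, both aspartates help bind and protect an uncleaved partner, so the second mutant repeats the confound. For the fish enzyme, this is a suspicion to test.

Try several substitutions in the conserved PAL motif, leaving the aspartates alone. Keep one with normal expression and localisation that cannot cleave a known substrate. Compare all constructs with empty vector for target abundance, and measure binding by co-immunoprecipitation, corrected for target recovery. If all inactive mutants lose the effect but still bind, favour proteolysis. If the PAL mutant keeps the effect, proteolysis is not required.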